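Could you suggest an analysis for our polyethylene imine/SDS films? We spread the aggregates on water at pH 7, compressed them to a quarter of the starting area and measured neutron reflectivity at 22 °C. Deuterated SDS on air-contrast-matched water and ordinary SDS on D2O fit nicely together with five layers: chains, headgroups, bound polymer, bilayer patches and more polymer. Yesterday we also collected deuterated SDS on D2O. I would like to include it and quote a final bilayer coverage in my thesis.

Be prepared to quote coverage by contrast. Fitting one structure to everything assumes that deuteration leaves the patches unchanged. In these films, coverage approaching half the surface can drop below detection with deuterated SDS on D2O, and agreement between your first two curves cannot exclude that.

1. Simulate all three curves from no patches to more than your current estimate. Start yesterday's curve with just your first three layers, removing both the bilayer and the final polymer layer.

2. Work out what is visible. Calculate each layer's scattering length density as Σφᵢρᵢ, using component volume fractions and scattering length densities corrected for proton exchange. Relative to D2O, a 40% deuterated bilayer gives a difference of about 0.15 × 10⁻⁶ Å⁻², and 60% polymer gives about 2.5 × 10⁻⁶ Å⁻². Your new curve senses patches mostly through layer five.

3. Link the parameters of layers one to three across contrasts, requiring one headgroup per chain.

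4. Link the thicknesses of layers four and five, but fit their volume fractions separately for each contrast, with lower bounds of zero. This step matters most, because forcing patches onto a curve can push the error into the shared bound-polymer layer. Before altering that layer, compare this fit with a fully linked one. Retain the links unless releasing them clearly helps.

5. Sum the surfactant over layers as Γ = Σφd/(N_A V), where φ is its volume fraction, d is thickness, N_A is Avogadro's number and V is molecular volume. Compare this with the matched-water measurement at Q = 0.01–0.03 Å⁻¹. More than a full monolayer, about 4.2 μmol/m², supports patches in that isotopic mixture only.

Describe a zero in your thesis as no extended structures resolved. An isotope effect has no proven mechanism, and fresh films plus ellipsometry on each mixture will help separate it from preparation differences or misassigned polymer.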